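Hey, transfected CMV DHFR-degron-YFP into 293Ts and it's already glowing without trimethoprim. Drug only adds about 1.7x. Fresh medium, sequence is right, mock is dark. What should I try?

Try much less plasmid first. CMV in 293Ts can easily make the fusion faster than the cells degrade it, which gives exactly this bright baseline and small response.

In a 24-well plate, use 100, 30, 10 and 3 ng, topped up to 500 ng with empty vector and a little mCherry plasmid. Run each with 10 µM trimethoprim or matched DMSO, added about 4 to 6 hours after transfection, and read 24 hours later. Flow is best, because you can compare YFP at matched mCherry levels without the brightest cells dominating. If the fold change improves as DNA drops, it's overload.

If less DNA only partly helps, try a much weaker promoter such as UbC, since even EFS may be too strong in transient 293Ts. The right level depends on the degron, so check that you get both a dark baseline and usable signal with drug.

If it stays leaky at low expression, check that you have the right DHFR variant for its position, since the N-terminal and C-terminal versions carry different mutations. Also look for a start codon retained on YFP, which can allow some degron-free protein to be made, and remove it if present. A blot for GFP will distinguish free YFP at about 27 kDa from the fusion at about 45 kDa.

If the baseline drops but induction stays weak, make a fresh trimethoprim stock. For the tightest control, use low-MOI lentivirus with a weaker promoter such as PGK, and sort cells that are dim without drug. Adding Tet-inducible transcription helps if the off state must be nearly zero.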